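**Accepting new virus lots**

The Canadian FRAX calculator estimates ten-year fracture risk to guide treatment. It files all previous fractures under a single "yes", so people with vertebral or multiple fractures get estimates that are too low and may miss the treatment threshold. Merging unlike things can push a real signal below a cutoff.

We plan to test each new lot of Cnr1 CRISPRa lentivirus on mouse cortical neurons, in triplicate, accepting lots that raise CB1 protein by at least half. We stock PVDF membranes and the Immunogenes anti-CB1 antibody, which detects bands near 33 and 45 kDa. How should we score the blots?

Our bands resemble those fracture histories, and our acceptance limit is the threshold. Merging a static band with a responsive one could fail good virus. FRAX can be corrected with multipliers, but we have none and must separate the signals.

Activation can lift the faint 45 kDa band two- to fivefold while the dominant 33 kDa band stays put, although both are lost in knockouts.

1. Check this pattern with a lot verified by qPCR, because labs' results disagree.
2. Find each band's linear range by lysate dilution, using separate exposures if needed.
3. Divide each loading-normalised band by its own control mean, and record both ratios.
4. Once the pattern is confirmed, apply the limit to the 45 kDa band alone.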